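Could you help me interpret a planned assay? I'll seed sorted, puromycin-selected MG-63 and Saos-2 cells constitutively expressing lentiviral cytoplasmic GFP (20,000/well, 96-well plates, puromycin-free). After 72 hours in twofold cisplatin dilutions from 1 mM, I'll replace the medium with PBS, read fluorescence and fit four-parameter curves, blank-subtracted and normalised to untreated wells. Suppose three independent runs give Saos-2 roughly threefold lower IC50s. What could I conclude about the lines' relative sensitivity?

You could conclude that Saos-2 is roughly three times as sensitive to cisplatin as MG-63 under these 72-hour conditions, provided the curves are well defined and the gap exceeds the variation between runs.

The readout depends on GFP tracking living cells, so it is fair to ask whether this stable protein could linger in dead ones. However, soluble cytoplasmic GFP leaks out once the membrane fails, and your PBS exchange removes both released protein and detached cells. Three days allows much of that loss to occur. Some dying cells will still be intact, and cisplatin may alter GFP per cell somewhat, but to create a threefold shift, those effects would have to be large and very different between two lines carrying the same kind of constitutive reporter. Nothing here suggests that. Normalising each line to its own untreated wells also removes differences in baseline brightness.

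Compare log IC50s across the three runs, and report the ratio with its confidence interval as a difference in sensitivity that includes both killing and growth inhibition.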